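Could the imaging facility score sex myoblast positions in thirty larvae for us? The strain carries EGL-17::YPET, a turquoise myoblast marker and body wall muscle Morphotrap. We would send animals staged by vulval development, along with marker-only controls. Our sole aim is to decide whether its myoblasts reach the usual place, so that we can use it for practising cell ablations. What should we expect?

This resembles experiments in which a normal outcome is trusted without proof that a signal was intercepted. Those mislead when a binder misses its tagged target and someone concludes that the target needn't travel.

Your combination is such a miss. For unknown reasons, this Morphotrap holds Wnt but no visible EGL-17::YPET. Anyone testing dispersal with a sink could instead use muscle EGL-15(5A), which displaces about half the myoblasts, together with direct checks of capture and depletion.

You, however, only need to know where the cells are. A correctly placed cell is equally good for practice whether or not any ligand was caught. Expect normal positions, and send the strain as it is. We'll score both myoblasts after migration, and you can go ahead if they centre over the uterine cells and P6.p.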